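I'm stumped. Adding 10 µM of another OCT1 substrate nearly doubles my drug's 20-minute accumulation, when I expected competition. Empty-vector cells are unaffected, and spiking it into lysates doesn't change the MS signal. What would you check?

I'd first suspect that the second substrate blocks your drug's efflux through OCT1 itself. This can happen well below its uptake Km, possibly because it accumulates and competes from inside. Reduced metabolism is next, since empty-vector cells may take up too little drug to reveal it.

- Load with drug alone, wash twice, and chase with or without the second substrate. Measure cells and medium at 0, 0.5, 2, 5 and 10 minutes, since the gap can open early. Slower release indicates efflux inhibition, while better total parent recovery indicates reduced metabolism.
- Measure uptake at 0.5, 1, 2, 5 and 20 minutes. Late divergence points to reduced loss, while a steeper initial slope suggests OCT1 stimulation or rapid efflux block.
- If initial uptake rises, compare co-addition with preloading and washout. Stronger stimulation after preloading favours exchange or block from inside, whereas needing co-addition suggests cooperative binding.

For interaction measurements, use the linear uptake window and titrate from 0.1 to 100 µM, since competition may emerge at higher concentrations.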